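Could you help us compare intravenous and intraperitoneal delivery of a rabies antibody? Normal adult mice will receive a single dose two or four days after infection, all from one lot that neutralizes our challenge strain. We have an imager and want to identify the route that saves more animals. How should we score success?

A mismatch between antibody and virus is the usual fear, but your lot neutralizes this strain. I would think more about giving something once against an agent that renews itself. As an inhibitor decays, whatever it hasn't eliminated can grow again unless the host has taken over.

Here, virus lingering at the inoculation site could outlast the antibody's hold. Scoring just after the controls die would inflate survival, and might favour a route that merely slows disease.

Even normal mice may get only a reprieve from one dose, despite clean early scans. Rebound can come two to three weeks after treatment, and death more than two months after infection. Reports are mixed, so see whether yours relapse. Define success as survival to a distant date, such as day 120, with humane endpoints throughout. Scan the inoculation site, spine and brain regularly, and finish with quantitative RT-PCR. Although earlier treatment generally wins, that order isn't assured, so score the routes separately for day 2 and day 4.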